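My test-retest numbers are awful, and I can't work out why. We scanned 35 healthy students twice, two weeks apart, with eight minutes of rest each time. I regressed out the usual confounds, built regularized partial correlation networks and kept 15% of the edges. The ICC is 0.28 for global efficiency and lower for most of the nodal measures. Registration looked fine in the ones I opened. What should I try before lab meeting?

Probably nothing is broken. An ICC of 0.28 is typical for thresholded partial correlations from eight minutes of data, and with 35 people its 95% interval runs from roughly zero to 0.55. Similar, healthy students also offer little between-person variance.

Before the meeting, rerun with full correlations, which are usually more reliable, and try weighted metrics averaged over 10 to 30% density. If you tuned the penalty per scan, use one common value or Ledoit-Wolf shrinkage. Plot session one against session two to catch outliers, check their motion and registration, and repeat without scans averaging above 0.2 mm displacement.

Finally, compare the halves of each scan. Poor agreement there too suggests insufficient data, so present network-level averages and propose 20 to 30 minutes per session. Good agreement points to day-to-day differences, such as drowsiness.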